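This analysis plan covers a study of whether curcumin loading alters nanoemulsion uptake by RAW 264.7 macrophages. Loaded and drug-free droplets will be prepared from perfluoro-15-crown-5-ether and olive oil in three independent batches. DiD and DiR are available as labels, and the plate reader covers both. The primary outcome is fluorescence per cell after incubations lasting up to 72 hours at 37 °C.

Reporter selection will precede all cell work. Equal brightness will not be inferred from spectral separation, because curcumin in the same droplets is expected to lower DiD's signal and mimic reduced uptake. DiR is expected to be essentially unaffected and is the preferred candidate. Support for this expectation is narrow, so both dyes will be checked.

Within each batch, loaded and drug-free emulsions will have identical dye concentration, oil, cosolvent and processing. Resuspended samples will be measured in triplicate at constant gain across a twofold water series from neat to 1:16 (DiD, 644/665 nm; DiR, 750/780 nm).

A dye will qualify if R = (loaded − blank)/(drug-free − blank) matches 1 within between-batch variation at every dilution. Linearity alone will not qualify it. If neither qualifies, uptake will be calculated from formulation-specific calibration curves, with the caveat that intracellular brightness may differ.

Because both dyes can fade when warm, loss after 72 hours at 37 °C will be reported separately as 100 × (1 − warmed/refrigerated), from same-day readings. Any change in composition will require a new paired comparison.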